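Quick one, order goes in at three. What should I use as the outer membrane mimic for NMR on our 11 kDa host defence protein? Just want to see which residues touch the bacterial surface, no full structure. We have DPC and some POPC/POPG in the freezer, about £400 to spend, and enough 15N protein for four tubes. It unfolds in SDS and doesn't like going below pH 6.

Order Kdo2-lipid A and use it in your DPC as mixed micelles. It supplies the lipid A phosphates and inner core sugars of the outer membrane in particles small enough for HSQC mapping. One milligram is enough for small samples and should fit your budget, but check the delivered price. Rough LPS (Re or Rc) is the cheaper alternative, with Rc better if additional core sugars matter. POPC/POPG lacks LPS, and its vesicles tend to erase signals on binding.

Use about 50 to 100 µM protein in 20 mM MES or phosphate, 50 mM NaCl, pH 6.5, without magnesium or calcium. With 180 µL in a 3 mm tube, 0.4 mM lipid takes under 0.2 mg.

Run tube one in buffer alone and tube two with 20 mM DPC. Make tube three with the same DPC plus 0.4 mM Kdo2-lipid A, sonicated until clear and checked for pH before adding protein. Intermix two and three for intermediate points, and map shifts and intensity losses against tube two.

DPC is gentler than SDS but could still unfold your protein, so check that tube two keeps its peak dispersion before making three. Keep the fourth sample in reserve. If DPC fails, use it for small, substoichiometric additions of detergent-free lipid and follow which peaks fade first, accepting a coarser map.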